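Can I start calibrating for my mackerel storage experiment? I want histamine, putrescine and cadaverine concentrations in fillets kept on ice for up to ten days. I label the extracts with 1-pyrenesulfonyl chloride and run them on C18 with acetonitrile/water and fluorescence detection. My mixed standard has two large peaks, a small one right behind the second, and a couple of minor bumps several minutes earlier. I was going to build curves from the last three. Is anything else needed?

Five peaks from three amines is the telling detail: those early bumps are probably histamine too. Linear polyamines give one peak each, but fully labelled histamine can give three, widely spaced, with the same doubly labelled mass. They appear to be isomers. All show excimer fluorescence, the emission from interacting pyrenes, although even their total is severalfold weaker than putrescine's. The evidence is limited, so confirm the pattern on your column.

1. Label at about pH 9.6 and 60 °C for 15 minutes with a few hundredfold excess of reagent, then quench with proline. Signal drops at pH 10 and above. Excite at 350 nm and detect near 486 nm.

2. Most importantly, inject each amine separately and compare the whole run with a reagent blank. Accept peaks that grow with concentration and show excimer emission. If you have mass spectrometry, protonated, doubly labelled histamine is near m/z 640, while a missing label takes off 264.

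3. Look closely at the small peak behind cadaverine, which is probably histamine's last. Adjust the gradient until their resolution is at least 1.5, or histamine may be counted as cadaverine.

4. Add up every confirmed histamine area, in standards and fillets alike. Your planned single peak would throw away signal and bias the answer whenever its share changed. Even the sum may be slightly less repeatable than the other amines' areas.

5. Compare calibration slopes in spiked mackerel and pure standards. Fish matrix can make external calibration read severalfold low, and a 1,7-diaminoheptane internal standard cannot be trusted to fix that. If the slopes differ, spike portions before extraction, plot area against added concentration, and divide the intercept by the slope.

6. Check recovery with independent spikes, since histamine can still read roughly a third low after calibration in matrix.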